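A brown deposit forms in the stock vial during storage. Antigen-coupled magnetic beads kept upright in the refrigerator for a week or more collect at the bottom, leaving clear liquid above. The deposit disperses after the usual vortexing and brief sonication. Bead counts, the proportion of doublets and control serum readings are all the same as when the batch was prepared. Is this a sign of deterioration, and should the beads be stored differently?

No, this is normal settling, and you can keep storing the beads as you are. Magnetic beads are denser than the buffer, so they sink when left standing, and their iron oxide makes the deposit brown. Clear liquid above them is exactly what you would expect after a week.

Your own checks cover the things that matter. Unchanged counts show that you are recovering the beads, the steady doublet proportion shows that they are not aggregating, and stable control readings show that the antigen still binds antibody as it did.

The usual handling is all they need:

- Keep the vial upright, tightly capped and protected from light at 2 to 8 °C, in your usual storage buffer. Avoid freezing, including accidental freezing against the back wall of the refrigerator.
- Vortex and sonicate for about 20 seconds each, or for your established times, and pipette promptly. Settling starts again within minutes, so remix the working suspension while filling a plate.
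- Make sure the deposit stays covered with liquid as the stock runs low, because beads that dry onto the plastic are hard to recover. If droplets collect in the cap, give the vial a brief spin before resuspending.

There is no need to store the vial on a rotator or add anything to keep the beads suspended. If other people share the stock, write "resuspend before use" on the label, since sampling from an unmixed vial gives low counts and changes the concentration of what remains.

Keep recording counts and control readings with each run, as shelf life depends on the antigen. I would investigate only if clumps survived your normal mixing, the liquid stayed cloudy after the beads had settled, doublets rose, or counts or control signals drifted beyond their usual range. In that case, compare the batch with freshly coupled beads on the same plate. As things stand, this batch is fine to use.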